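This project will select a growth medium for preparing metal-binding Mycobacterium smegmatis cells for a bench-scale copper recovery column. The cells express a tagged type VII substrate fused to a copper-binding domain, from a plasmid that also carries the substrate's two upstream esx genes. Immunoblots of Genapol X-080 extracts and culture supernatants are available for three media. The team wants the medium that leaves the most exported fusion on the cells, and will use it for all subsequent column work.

The choice of medium depends on a valid baseline for the extracts. We will not assume that a secretion motif mutant supplies one. Such a mutant can stop shedding protein while retaining essentially all its extractable signal, so subtracting it could make a useful medium appear worthless.

1. We will build the primary control by deleting both esx genes from the plasmid. The promoter and the fusion's ribosome-binding site, coding region, motif and tag will remain unchanged. This deletion can remove both released and extractable protein while production continues.
2. We will grow independent cultures of parent and control in each medium. Whole cells, supernatant, detergent extract and extracted pellet will be blotted at matched cell equivalents. Soluble and insoluble lysate fractions will not serve as evidence of export.
3. We will require enough cellular fusion in the control that export at the parent's proportion would be visible. Increased intracellular signal will not be required, because blocked substrates often fail to build up.
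4. We will probe a lysis marker and an endogenous surface protein, repeating preparations that show leakage or failed extraction.
5. We will accept the control in a given medium only if the fusion is present in cells and absent from both extract and supernatant. A blank supernatant alone will not qualify.
6. If extract signal persists, we will suspend ranking and test a mutant of the responsible secretion system. Possible causes include compensation by chromosomal esx genes, pair-independent export and nonspecific extraction.
7. Once the control passes, we will rank media by parent extract signal minus control extract signal, per unit biomass and within the linear detection range.
8. We will immunostain intact cells from the leading medium before committing to column work, since extractability does not guarantee exposure.

Support for this control is qualitative and narrow. Steps 2 through 5 will determine whether it holds for this fusion.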